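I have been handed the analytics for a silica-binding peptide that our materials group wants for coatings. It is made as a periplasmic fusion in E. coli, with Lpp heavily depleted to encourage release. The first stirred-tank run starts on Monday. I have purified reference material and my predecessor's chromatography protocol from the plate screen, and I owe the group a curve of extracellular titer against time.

Ordinarily I would acidify, spin and inject onto reversed-phase HPLC, but here that could lose almost all the product. These cells shed outer membrane vesicles, and peptide probably stays inside them through acid treatment. I cannot reassure myself with a spike, which only tests free peptide. Nor can I lean on the plate screen, since extra magnesium and calcium in tank medium might stabilize vesicles.

So I need detergent. At each time point I will remove the cells and keep the supernatant untouched, with no filter or ultracentrifuge. I will heat it in SDS sample buffer and load dilutions on a 10–20% Tricine gel, together with a reference series and a sample from before induction. Using only intact Coomassie bands in the linear range, I will divide micrograms by microliters of original supernatant to get g/L.

The evidence comes from just one other peptide, so I will also inject early, middle and late tank samples. I will switch to the more precise HPLC only if it agrees with my gels throughout.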